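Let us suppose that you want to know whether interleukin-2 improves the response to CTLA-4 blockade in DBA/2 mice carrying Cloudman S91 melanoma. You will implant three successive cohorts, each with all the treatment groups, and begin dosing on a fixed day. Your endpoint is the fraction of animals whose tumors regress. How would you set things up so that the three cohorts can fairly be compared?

First, harvest every batch at a similar density, before it gets beyond 80% confluence, and look at the pellet. Most of you would just match the viable counts and think nothing of black melanoma cells. But consider B16F10. For at least one stock, injected into the dermis of C57BL/6 mice, black pellets give smaller tumors at day 12 than gray or white pellets, and it is the dense cultures that pellet black.

Does S91 behave that way? We would have to check. If it does, one cohort could begin treatment with smaller tumors, which are often easier to clear.

You can test it with dark and pale cells at equal viable doses, about five mice apiece, measured on days 4 and 12. You would want matching growth from repeated batches before trusting dark cells. And if your line is black however thinly you grow it, let density be your guide.

So, for these three cohorts, use sparse cultures with at least 95% viability, and when a pale culture turns black, go back to the freezer.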